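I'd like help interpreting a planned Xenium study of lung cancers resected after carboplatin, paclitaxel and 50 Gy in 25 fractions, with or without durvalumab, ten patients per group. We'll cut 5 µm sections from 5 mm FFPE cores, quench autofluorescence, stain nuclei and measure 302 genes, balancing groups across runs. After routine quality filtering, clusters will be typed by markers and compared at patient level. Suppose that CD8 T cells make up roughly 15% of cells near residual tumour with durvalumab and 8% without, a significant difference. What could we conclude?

A 5 mm core covers about 20 mm² and holds roughly tens of thousands of cells per section. Even if only 2,000 lie near residual tumour, the comparison is about 300 against 160 CD8 cells, so counts are ample.

Small lymphocytes yield few transcripts in a 5 µm section, and nuclear-based segmentation can assign them their neighbours' RNA. Some will be filtered out or mistyped. To create this result, however, recovery would have to differ nearly twofold between groups. That is unlikely with shared chemoradiation, balanced runs and typing by several markers.

The denominator could also shrink if durvalumab leaves fewer tumour cells. Moving from 8% to 15% with unchanged CD8 numbers requires losing about half of all other cells. Treated tumour beds contain abundant stroma and macrophages, and the comparison is made beside surviving tumour, so this is more likely to contribute than to explain everything. CD8 counts per square millimetre from the same images would settle it.

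The supported conclusion is that durvalumab is associated with a nearly twofold higher CD8 T cell share around residual tumour after chemoradiation. This applies to patients with residual disease, and a causal reading depends on how treatment was allocated. Abundance alone does not show tumour specificity or killing.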